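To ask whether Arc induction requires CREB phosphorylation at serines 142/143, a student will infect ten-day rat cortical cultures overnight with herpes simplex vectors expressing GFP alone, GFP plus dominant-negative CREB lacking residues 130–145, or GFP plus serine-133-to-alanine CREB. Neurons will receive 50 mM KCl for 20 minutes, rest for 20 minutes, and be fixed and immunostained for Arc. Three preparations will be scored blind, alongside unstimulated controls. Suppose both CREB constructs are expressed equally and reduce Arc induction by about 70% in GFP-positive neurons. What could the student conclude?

Dominant-negative CREB retains its dimerisation and DNA-binding regions, so it competes with normal CREB at target genes while activating them poorly. Its effect can be assigned to particular serines only if the mutation selectively disables them.

Could this construct also affect serine 133? It must, because deleting residues 130–145 removes serine 133 along with serines 142 and 143. It also removes much of the helix that binds the coactivator CBP. The serine-133-to-alanine construct shows that losing that one site is enough to give the same 70% reduction, so the deletion would be expected to inhibit Arc whether or not serines 142/143 matter.

The student can conclude that interfering with CREB-dependent transcription reduces depolarisation-induced Arc, consistent with a role for serine 133. The experiment neither establishes nor excludes a requirement for serines 142/143. Testing that requires full-length CREB with only those two serines changed to alanine, compared with equally expressed wild-type CREB, and confirmation that the mutant is still phosphorylated at serine 133 after KCl.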